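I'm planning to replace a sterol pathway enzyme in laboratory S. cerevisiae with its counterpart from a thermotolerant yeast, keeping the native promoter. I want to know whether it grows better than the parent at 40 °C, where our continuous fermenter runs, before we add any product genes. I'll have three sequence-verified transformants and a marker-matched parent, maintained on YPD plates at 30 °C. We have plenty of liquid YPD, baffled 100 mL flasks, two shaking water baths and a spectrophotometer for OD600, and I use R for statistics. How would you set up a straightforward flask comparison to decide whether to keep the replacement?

Your fermenter needs cells that keep dividing at 40 °C indefinitely, while a single flask inoculated from 30 °C shows only their first few generations. Those cells start with sterols, enzymes and mitochondria made at the cooler temperature. Since 40 °C is near the limit for laboratory yeast, a strain can double several times and then stall, and a sterol difference may emerge only as inherited membrane is diluted. I can't say this will happen, but one growth curve could plausibly show a false tie or a temporary advantage.

Sterols in YPD are unlikely to mask the replacement, because aerated yeast takes up very little. Your marker-matched parent and three transformants cover marker effects and clonal oddities. A small temperature difference between baths could matter, but it won't favor either strain if both are represented in each.

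Run the comparison as serial transfers at 40 °C. Grow the three transformants and three parent colonies at 30 °C, then inoculate one flask of each per bath, using 20 mL of prewarmed YPD at OD600 0.05. Dilute into fresh prewarmed medium before the OD reaches about 1, choosing smaller inocula overnight, and continue for roughly 25 generations or until growth stops. Take four or five readings per daytime passage within the spectrophotometer's linear range. In R, fit the natural log of OD against time for the last two measured passages, average the slopes for each clone across baths, and compare the three values per genotype with a confidence interval. Keep the replacement if all three transformants sustain faster growth than the parent, or continue after it stalls, bearing in mind that their rate must ultimately exceed your fermenter's dilution rate.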